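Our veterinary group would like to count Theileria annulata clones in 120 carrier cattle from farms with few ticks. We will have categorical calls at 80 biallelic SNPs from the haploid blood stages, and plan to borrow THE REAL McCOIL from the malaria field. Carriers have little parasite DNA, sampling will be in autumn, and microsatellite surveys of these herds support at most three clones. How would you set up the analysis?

You will be inferring a small number from incomplete records, while the same model also learns the population's allele frequencies. In such a fit, the permitted range can influence the answer, so leaving it wide is not automatically cautious.

For malaria at low transmission, simulations show that a roomy maxCOI can turn a single clone with no heterozygous calls into an apparently complex infection. Gappy samples and those with many minor-allele calls are most affected, for reasons not yet established. I can't say that Theileria will behave likewise, but scarce DNA and few clones make it worth checking. The error would exaggerate mixed infection, and so your impression of tick exposure.

Begin with maxCOI 3, taken from the microsatellites, and M0 at 2. Record each animal's fractions of missing, heterozygous and homozygous minor-allele calls. Then try caps of 6 and 15 with varied starting values. If homozygous samples shoot upward, you have the artifact and should keep the local limit. If animals stuck at three have heterozygosity consistent with more clones, raise it to accommodate them.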